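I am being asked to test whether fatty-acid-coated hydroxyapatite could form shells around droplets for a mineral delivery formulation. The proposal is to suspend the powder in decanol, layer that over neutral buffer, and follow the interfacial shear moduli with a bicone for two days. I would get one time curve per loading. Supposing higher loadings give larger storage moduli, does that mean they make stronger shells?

More powder could also mean more sediment. Hydrophobized silica settles out of octanol over buffer, which makes its late modulus readings ambiguous. I don't know that my mineral does the same, but it is dense, it sits above the interface, and decanol takes up water. That is enough to justify a standing test.

For each loading I'll set aside suspensions in dry decanol, saturated decanol, and dry decanol on buffer for the whole two days. The containers must match my cell in material and oil depth, or I could miss what happens during the measurement. Besides photographing haze and deposits, I'll measure how much mineral remains in the supernatant, so that the onset doesn't depend on my eyesight.

Should everything stay suspended, I'll presaturate the liquids and read the curves normally. Should it settle, I'll start from the most stable condition and compare loadings at one age, with all amplitude sweeps done before the first onset. In that case I'll use the word "shell" only if a separate test, such as pendant drop tension against mineral-free decanol, supports adsorption.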